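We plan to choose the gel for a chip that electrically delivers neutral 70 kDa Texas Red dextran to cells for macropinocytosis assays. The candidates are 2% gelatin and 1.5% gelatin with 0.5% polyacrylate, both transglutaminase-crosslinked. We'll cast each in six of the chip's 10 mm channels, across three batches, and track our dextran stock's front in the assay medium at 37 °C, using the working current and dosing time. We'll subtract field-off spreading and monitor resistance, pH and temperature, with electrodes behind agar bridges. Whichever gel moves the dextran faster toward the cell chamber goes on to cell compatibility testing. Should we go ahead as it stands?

Since our dextran is neutral, the field will move it mainly by dragging water through the gel, so the usual electrophoresis intuition about looser gels running faster is a poor guide. Fixed charge matters more. Polyacrylate should strengthen flow toward the cathode, while plain gelatin carries little net charge and could flow weakly either way. Salt and divalent ions in the medium will reduce that advantage, but we are measuring in that medium and scoring movement toward the cell chamber, so both screening and direction are already in the result.

Could the front be something other than electrically delivered dextran? Diffusion and any steady pressure-driven seepage will appear in the field-off runs. A little residual charge from labelling could alter the speed, but we are using the very stock the cells will receive, so that would be a real contribution to delivery. Enough free dye to dominate the front should show itself as implausibly fast spreading with the current off.

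We should also consider whether the gels stay the same during a dose. Transglutaminase keeps gelatin from melting at 37 °C, but it only entraps the polyacrylate, which could creep toward the anode. That would undermine a brief measurement extrapolated to a long run. Ours covers the actual dosing time at the working current, in the actual channels, so any resulting slowdown counts against that gel. The bridges keep electrode products at a distance, the resistance, pH and temperature records should reveal drift, and three batches will show whether the difference exceeds casting variation.

Finally, polyacrylate might bind calcium or leach into the chamber and disturb macropinocytosis. That could disqualify the faster gel later, but the winner here earns only a place in cell compatibility testing, where that question belongs.

We are confident this comparison measures what we need for the choice, even though we can't predict the margin. We should go ahead as it stands.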